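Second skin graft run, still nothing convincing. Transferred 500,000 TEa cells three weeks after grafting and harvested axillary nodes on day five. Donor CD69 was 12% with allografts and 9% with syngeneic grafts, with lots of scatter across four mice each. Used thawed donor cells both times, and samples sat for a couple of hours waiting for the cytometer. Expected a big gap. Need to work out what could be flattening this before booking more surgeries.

My best bet is timing: day five is too late for CD69, and three weeks may be too late for the graft. In order, the suspects are:

1. I missed the CD69 peak. It rises within a day of antigen recognition and falls as cells divide, so 12% versus 9% could hide a large response. I should read CD69 at 18 to 24 hours, or use CellTrace Violet dilution, CD44 and absolute donor counts at 72 hours.

2. There was little antigen left. Fully mismatched skin is usually rejected within two weeks in untreated, immunocompetent recipients. I'll check the graft records and transfer at about day seven. TEa cells need the E alpha peptide on I-Ab, so I'll also confirm that the graft strain supplies it, as BALB/c or CB6F1 does.

3. The thawed cells homed or survived poorly. Freezing can reduce CD62L and node entry, and few donor events would explain the scatter. Fresh naive cells are the fix, still at 500,000, with the whole node sample acquired.

4. I missed some of the drainage. I'll collect both axillary and brachial nodes on the graft side, plus inguinal for low flank grafts, keeping the opposite side separate.

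The two-hour wait is unlikely to matter if the samples were cold and dark.

First I'll reopen the existing files for donor event counts, donor frequency and blasting. More donors in allografted mice would point to a missed CD69 peak, while very few in both groups would point to the cells or transfer.

Then, without any surgery, I can compare fresh and thawed labelled TEa cells in B6 mice given CB6F1 splenocytes or nothing, reading spleen and nodes at 72 hours. Once fresh cells divide well, I'll book a small day-seven graft pilot with that positive control alongside. If the three-week point is the actual question, I'll keep it as a second arm, where a flat result would then mean something.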